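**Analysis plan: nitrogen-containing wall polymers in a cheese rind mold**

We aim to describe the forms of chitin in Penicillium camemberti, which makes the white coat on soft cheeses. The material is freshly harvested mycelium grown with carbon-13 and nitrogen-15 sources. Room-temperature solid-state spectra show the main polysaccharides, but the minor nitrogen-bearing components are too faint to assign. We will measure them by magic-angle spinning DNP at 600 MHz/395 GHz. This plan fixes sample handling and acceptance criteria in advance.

**Preparation.** Every sample will be ground in the polarizing solution for 10–15 minutes. This requirement outranks speed and gentle handling. Hyphae that are merely steeped or stirred may show no enhancement even after prolonged contact, probably because their dense, partly hydrophobic walls keep the radical away. Forfeiting a gain of about 30 would multiply averaging time by about 900 and put the minor components out of reach.

On the day of use, we will dissolve AMUPol to 10 mM in d8-glycerol/D2O/H2O (60:30:10 by volume). About 5 mg of moist mycelium will receive 50 µL and be ground thoroughly in a small mortar, with the duration logged. Because fresh cells might reduce the radical, we will wash them extensively beforehand and chill the mortar while keeping the full grinding time. About 3 mg of well-hydrated paste will go into a 3.2 mm sapphire rotor for measurement near 100 K.

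**Acceptance.** Matched carbon cross-polarization spectra will provide ε = I(on)/I(off), the ratio of intensities with and without microwaves. Both ε and the polarization buildup time will be read from the anomeric region, 99–105 ppm. Values near 30 and 3–5 seconds will be taken to show good radical distribution. Glycerol enhancement will never qualify a sample, since it does not report on the wall.

**Corrective action.** Poor wall enhancement will be treated first as inadequate penetration and addressed by regrinding, especially when buildup is slow or the solvent responds well. If the solvent also fails to respond, we will examine the radical stock and microwave source. Long acquisitions will be scheduled only after these checks.

**Limitations.** Support for this preparation is slim, and the best grinding time is unknown. We will treat the duration and target as starting values and verify them on our first rotor. Since we wish to describe native chitin, conventional spectra from before and after grinding will be compared for changes in peak position and width.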